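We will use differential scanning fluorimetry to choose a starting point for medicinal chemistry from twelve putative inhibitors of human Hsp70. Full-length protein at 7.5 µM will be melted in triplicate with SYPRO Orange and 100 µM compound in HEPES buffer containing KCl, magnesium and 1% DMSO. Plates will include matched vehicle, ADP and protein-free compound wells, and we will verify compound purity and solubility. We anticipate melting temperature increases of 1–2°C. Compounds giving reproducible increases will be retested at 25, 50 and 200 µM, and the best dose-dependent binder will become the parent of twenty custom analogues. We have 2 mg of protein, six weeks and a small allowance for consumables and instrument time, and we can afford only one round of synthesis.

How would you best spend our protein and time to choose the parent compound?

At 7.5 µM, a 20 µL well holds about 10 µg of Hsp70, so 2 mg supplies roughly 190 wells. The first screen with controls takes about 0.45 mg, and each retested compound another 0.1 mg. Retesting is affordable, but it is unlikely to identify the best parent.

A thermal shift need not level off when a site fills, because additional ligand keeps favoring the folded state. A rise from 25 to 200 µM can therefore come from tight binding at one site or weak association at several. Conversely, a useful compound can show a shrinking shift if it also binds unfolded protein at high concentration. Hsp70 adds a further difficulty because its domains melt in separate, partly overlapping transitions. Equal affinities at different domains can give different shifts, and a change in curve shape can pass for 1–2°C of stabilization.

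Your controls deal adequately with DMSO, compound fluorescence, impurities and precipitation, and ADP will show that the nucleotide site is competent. But what shift would a molecule with no specific site give? Hsp70 is built to hold hydrophobic segments, so many greasy compounds at 100 µM might stick weakly and add a degree or two. Twenty analogues of such a compound could leave you with nothing to optimize.

I would run the screen once, adding wells with a mild detergent such as CHAPS at 100 µM, well below its micelle concentration, in matched DMSO. Detergents can raise or lower melting temperatures and results vary between labs, so measure that background in your own buffer. A compound that resembles CHAPS remains unproven, although it could still be specific.

Then replace the thermal retests with surface plasmon resonance on the best three or four, which needs little protein. Use twofold dilutions from 200 µM, with ADP as the positive control. Choose the most tractable compound whose response levels off near the value expected for one molecule per protein. If none does, hold back the synthesis.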